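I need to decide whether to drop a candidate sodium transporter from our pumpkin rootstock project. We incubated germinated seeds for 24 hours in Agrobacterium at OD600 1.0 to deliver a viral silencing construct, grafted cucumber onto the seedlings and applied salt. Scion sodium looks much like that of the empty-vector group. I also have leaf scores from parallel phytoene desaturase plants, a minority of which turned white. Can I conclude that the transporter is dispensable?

You cannot conclude that yet, because many of your rootstocks may never have been silenced. Seeds bathed for a whole day often respond best to far fewer bacteria than infiltrated leaves do. At 1.0, unsilenced plants could dominate your average and conceal a real sodium effect.

Repeat the treatment with OD600 0.4 as your working density. Suspend the cells in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. For every 100 mL, the millilitres of stock required are 40 divided by its OD600. Soak for a day and sow, without introducing vacuum, surfactant or cysteine.

Although 0.4 works in pumpkin, it is not known to be best. Bracket it with replicated soaks at 0.2, 0.6, 0.8 and 1.0, note deaths, and select whichever gives the most graftable, silenced plants per starting seed. Match empty-vector controls to each density, as some whitening could be inoculation damage.

Then check the transporter transcript in roots by RT-qPCR at grafting age. Judge the candidate only after repeating the salt treatment with confirmed knockdown.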